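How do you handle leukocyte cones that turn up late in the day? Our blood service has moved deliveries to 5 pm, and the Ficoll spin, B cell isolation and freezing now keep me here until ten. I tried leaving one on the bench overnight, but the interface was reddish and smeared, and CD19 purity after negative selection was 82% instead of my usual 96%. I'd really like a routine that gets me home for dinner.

I'd hold the cone overnight and change the morning prep to suit older blood. B cells generally tolerate the wait. Your smeared, red interface is typical of stored blood, in which granulocytes become less dense and stay above the Ficoll along with red cells, then overload the negative selection.

At 5 pm, drain the cone into a sterile tube, flush it through and bring it to about 50 mL with PBS containing 2% FBS and 2 mM EDTA. Leave it capped at room temperature, ideally rocking gently, since chilling encourages clumping and poor separation. That takes about fifteen minutes.

First thing next morning, dilute to 100 to 140 mL and layer over four tubes with 15 mL of room temperature Ficoll each. Spin at 400 g for 30 minutes with the brake off. Wash once, then spin at 120 to 200 g for 10 minutes to remove platelets. If the pellet is red, give it three to five minutes in ACK buffer. Filter and recount before selection so that you add enough reagent, and do a second magnet pass.

Try this first on half a cone, processing the other half fresh, and compare purity, yield and your usual assay after thawing. Stain for CD45, CD19, CD3, CD14, CD66b and CD235a to see what's left. If the contaminants are CD45-negative, your 82% was probably mostly red cells and platelets, and the cleanup should fix it. If they're granulocytes, add a CD15 or CD66b depletion.

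If your assay suffers from the wait, do just the Ficoll that evening in SepMate tubes, at 1,200 g for 10 minutes with the brake on. Keep the washed PBMCs in complete medium in the fridge and select in the morning, or freeze them at up to 50 million per mL in 90% FBS with 10% DMSO and isolate after thawing. With tubes labelled and reagents ready before delivery, either should get you out by about half past six or seven.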